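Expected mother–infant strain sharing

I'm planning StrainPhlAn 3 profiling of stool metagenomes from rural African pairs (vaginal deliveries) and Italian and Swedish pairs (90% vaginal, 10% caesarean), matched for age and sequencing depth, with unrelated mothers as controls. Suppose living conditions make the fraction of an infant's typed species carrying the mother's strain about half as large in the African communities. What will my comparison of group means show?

I'm starting from a twofold difference in the fraction of typed species that carry the mother's strain, so I need to ask whether anything in the design could erase or exaggerate that much.

Delivery mode comes to mind first, because caesarean birth reduces early maternal transmission and occurs only in the European groups. But it affects just a tenth of those pairs. If vaginally delivered European infants shared, say, 60% and caesarean infants 30%, the European mean would be 57%, against 30% in Africa. Even with no sharing after caesarean birth, it would be 54%. That rough calculation moves the ratio from 0.50 to at most about 0.56.

Next I wonder about what StrainPhlAn 3 can see. Its reference markers cover rural African gut species less completely, and it reconstructs mainly the dominant strain, so it can miss transmission of a mother's minor strain. Missing species would bias a count of shared strains, but here the outcome is a fraction of typed species, and the supposed difference already applies to those. Depth is matched, and common infant colonizers such as Bifidobacterium are well represented. Mixed strains could shift the estimate somewhat, but I see no reason to expect an effect comparable to twofold.

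Finally, strains circulating within a village could make mother and infant match without direct transmission. The unrelated mothers, provided they come from the same communities, will measure that background, which should be small with strict strain-identity thresholds.

I therefore expect the comparison to show mean sharing in the African pairs at about half the European value, perhaps slightly above half because of the caesarean births, with true pairs exceeding unrelated pairs in both settings. Restricting the analysis to vaginal deliveries should barely change it. The result would apply to the typed species, and the group means alone would not identify living conditions as the cause.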